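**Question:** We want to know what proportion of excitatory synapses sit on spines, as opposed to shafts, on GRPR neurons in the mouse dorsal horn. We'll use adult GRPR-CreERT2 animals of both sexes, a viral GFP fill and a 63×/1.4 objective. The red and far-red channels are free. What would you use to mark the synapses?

**Best answer:** You will be dividing up only those synapses that your label reveals. How much a label reveals can depend on the cell type, and if its misses fall unevenly between two categories, their ratio is distorted however many you count.

Most dorsal horn labs would reach for a Homer antibody. On your cells, spines often have no detectable Homer punctum, so you could wrongly class them as lacking synapses. That might exaggerate the shaft share, though shaft synapses could be missed too, so the direction isn't certain.

For unknown reasons, Homer staining is faint at many GRPR neuron synapses. Strong puncta on adjacent cells and normal Homer1 mRNA both accompany the problem, so neither rules it out. Give your red channel to Cre-dependent PSD95-tagRFP, adding about 5 × 10⁹ genome copies of its AAV to each 300 nl injection of the fill. Give tamoxifen four to five days after surgery and perfuse around day 18. Include fill-only mice to check that overexpression hasn't changed spine density, and use far-red to confirm that puncta face glutamatergic boutons. Assign puncta to spine or shaft only on doubly labelled dendrites.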